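Faint staining with the antibody MEM154 invites the verdict that a cell line lacks the V variant of the receptor CD16A. After all, V-bearing donor cells stain brightly. But engineered lines can carry V and still stain faintly, probably because they display little receptor, so the variant must be assigned by sequencing. In general, a test validated where its target is plentiful may report absence where the target is merely sparse.

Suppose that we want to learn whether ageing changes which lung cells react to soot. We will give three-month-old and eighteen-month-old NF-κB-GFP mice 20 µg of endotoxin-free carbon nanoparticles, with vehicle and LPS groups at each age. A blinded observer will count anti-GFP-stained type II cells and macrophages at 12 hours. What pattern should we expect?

LPS supplies the plentiful target, as donor cells do, whereas carbon-exposed cells resemble the dim engineered lines. In young mice, expect strong LPS staining and carbon sections that look like vehicle, even though the lungs are inflamed. Insufficient sensitivity is the likely explanation. Old mice may be blank too, in which case two quite different responses would yield identical counts, and age would wrongly appear irrelevant.

Blank staining cannot exclude any cell type, so build the comparison on qPCR of isolated cells. Check the whole-lung transcriptional peak at each age, starting around 12 hours, and sample macrophages at 3 and 6 hours as well. Purify both populations from at least four independent preparations per group. Measure Cxcl1, Cxcl5, Tnf, Nfkbia and Nfkbiz, calculating induction over the same population from age-matched vehicle mice. At each age, count as responders those populations with several reproducibly induced targets, stained or not.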